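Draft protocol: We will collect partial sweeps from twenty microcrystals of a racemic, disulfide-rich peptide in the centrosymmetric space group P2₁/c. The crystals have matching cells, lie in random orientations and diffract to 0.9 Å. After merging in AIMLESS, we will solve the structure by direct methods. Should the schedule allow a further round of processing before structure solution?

Comments: Partial sweeps raise the question of completeness, but twenty random orientations should cover reciprocal space well.

The draft resembles experiments that seek a slender difference in heavily rescaled, pooled data, where errors remaining from the rescaling can outweigh it. In native sulfur SAD, this is probably how a conventional merge loses Bijvoet differences that phenix.scale_and_merge can preserve.

There must first be a difference to lose, though. In a centrosymmetric crystal, Friedel mates have equal intensities, however much sulfur is present. Direct methods will work from the ordinary intensities, so no further round is needed.

1. Index all sweeps consistently.
2. Scale and merge in AIMLESS, averaging Friedel mates.
3. Inspect completeness and the usual merging statistics.
4. Go straight on to solution and refinement.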